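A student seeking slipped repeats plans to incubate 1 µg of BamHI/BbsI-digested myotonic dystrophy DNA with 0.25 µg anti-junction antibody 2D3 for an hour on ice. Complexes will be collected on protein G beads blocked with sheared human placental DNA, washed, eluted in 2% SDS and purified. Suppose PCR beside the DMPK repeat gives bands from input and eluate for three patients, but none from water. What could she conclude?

I want to know where the template in that eluate could have come from. The intended route is a patient fragment with a slipped junction, held by 2D3. But the PCR reads ordinary sequence beside the repeat, so it will amplify any human DMPK copy that reaches the tube.

That makes me look at the blocking agent. Human placental DNA contains the same flanking sequence, and she is deliberately coating the beads with it. Shearing won't reliably destroy a short PCR target, and 2% SDS will release adsorbed DNA along with the antibody complexes. A microgram of human DNA holds roughly 300,000 copies of the locus, so even a nanogram carried through supplies about 300, enough for a clear band. With blocker typically used in microgram amounts, I would expect bands even if she added no patient DNA.

I also wonder about ordinary duplex patient DNA sticking to the beads or antibody. Retention of just 0.1% would give a similar few hundred copies. Blocking and washing reduce that, but endpoint PCR can make such background look convincing. The water control sees neither source, because it never touched the beads, and all three patients share the same blocker.

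So she can conclude only that the inputs and eluates contain amplifiable DMPK sequence and that the PCR reagents are clean. The bands are not evidence of slipped DNA, or even that patient DNA was captured. I would repeat with a non-human blocker, such as salmon sperm DNA, checked against her primers, and carry blocked beads without sample through the whole procedure. She should then measure eluate against input by quantitative PCR, alongside isotype-antibody and unaffected-DNA controls. Patient-specific, 2D3-dependent enrichment over a clean bead blank would support slipped structures.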